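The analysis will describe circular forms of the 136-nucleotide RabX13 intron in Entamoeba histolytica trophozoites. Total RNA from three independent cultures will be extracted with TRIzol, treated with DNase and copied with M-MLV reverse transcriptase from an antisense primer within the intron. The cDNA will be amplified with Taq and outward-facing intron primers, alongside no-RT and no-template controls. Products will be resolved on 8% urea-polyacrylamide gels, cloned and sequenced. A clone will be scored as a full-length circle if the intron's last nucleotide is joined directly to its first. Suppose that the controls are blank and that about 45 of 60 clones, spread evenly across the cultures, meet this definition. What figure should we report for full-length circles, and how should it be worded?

Outward-facing primers give a product only when the cDNA joins a downstream part of the intron to an upstream part. Copying a lariat joins the branch point to the first nucleotide and omits the tail, whereas copying a full-length circle joins the last nucleotide to the first. Sequencing distinguishes the two.

Reverse transcriptase can also jump between or within templates, which blank controls would not reveal. Could that account for these clones? Internal jumps favour short repeats and tend to give varied junctions. A jump from the very end of a free linear intron could mimic a circle, but it would have to land on that intron's last nucleotide, amid a vast excess of other RNA ends, without adding the extra bases that often accompany such jumps. An occasional clone might arise this way, but it is an unlikely source of 45 exact junctions across three cultures.

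We will report about 75%, worded as follows: "Of 60 sequenced clones from three independent cultures, 45 (75%) joined the intron's last nucleotide directly to its first, as expected for full-length 136-nucleotide circles." We will give the counts for each culture and a rough 95% interval of 63 to 84%. The percentage describes the cloned junction products. It is not the share of all intron RNA that is circular, since linear molecules are not normally amplified and lariats are copied less efficiently.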